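Can an experiment succeed with its active ingredient missing? Tiny lipid-protein disks are used to carry growth signals to mouse blood progenitor cells. Empty disks can also raise cell numbers, for reasons nobody knows, so a comparison with plain buffer flatters the cargo.

Chemists meet something similar when they feed concentrated acid and base into a shallow well to turn a surfactant on and off. The liquid swirls as though pulled by surface tension, but it also swirls when no surfactant can form, possibly through buoyancy. In both cases, the means of delivery has effects of its own.

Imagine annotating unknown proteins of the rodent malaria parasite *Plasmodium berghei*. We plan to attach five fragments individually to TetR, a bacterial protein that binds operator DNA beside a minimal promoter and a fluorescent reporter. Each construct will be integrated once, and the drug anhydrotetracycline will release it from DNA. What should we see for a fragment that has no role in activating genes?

The drug dismisses courier and parcel together, leaving their contributions tangled. TetR is the courier, like the disks or the feeds, although no common mechanism is implied. It happens that in this parasite TetR can turn on the reporter by itself. Even an irrelevant fragment may therefore give a glow that fades with the drug, and enter the databases as an activator.

The informative comparison is with parasites carrying TetR alone, in one copy, at the same genomic site, with the same promoters and reporter. Check that they make similar amounts of the protein, and measure all lines at the same stage without the drug. An inert fragment should roughly match that baseline. Reserve the label "activator" for fragments significantly above it across independent experiments.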